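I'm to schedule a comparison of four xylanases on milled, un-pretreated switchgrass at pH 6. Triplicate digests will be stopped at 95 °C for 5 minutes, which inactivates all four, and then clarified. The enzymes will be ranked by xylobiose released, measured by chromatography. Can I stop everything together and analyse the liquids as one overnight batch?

That timetable relies on heated liquid being as good as fresh, and heat can quietly subtract the less stable parts of a mixture. With raw grass it can remove much of the soluble arabinogalactan and rhamnogalacturonan-I antibody signal, probably because protein-linked glycans precipitate. For an antibody profile, I'd need time to chill, clarify and freeze instead.

The loss may well happen in my tubes. To change the ranking, though, it would have to touch what I measure. Xylobiose is a small free sugar that stays dissolved and intact through brief heating at this pH, and those polymers contribute nothing to its peak.

So I'll heat-stop all the digests after the same incubation time, clarify them, and queue one overnight run with the usual blanks and standards.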